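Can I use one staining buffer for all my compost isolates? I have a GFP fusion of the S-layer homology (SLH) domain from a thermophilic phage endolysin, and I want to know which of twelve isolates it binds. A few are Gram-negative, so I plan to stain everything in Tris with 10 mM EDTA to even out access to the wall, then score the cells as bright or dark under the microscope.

Best answer: Give each isolate a second tube with no EDTA, or you could discard binders. The SLH domain of the endolysin LysBT1 labels untreated E. coli BL21(DE3) and Geobacillus stearothermophilus, yet labels neither in 10 mM EDTA. Your domain may behave differently, but it needs checking.

Divide washed, exponential-phase cells between the two tubes. Start with 0.16 µM probe in 50 mM Tris-HCl, pH 7.4, for an hour at 37°C. Wash twice and image at equal exposure, alongside GFP alone and the phage's host.

Labeling in either tube counts. Call it EDTA-sensitive if only untreated cells glow, and treatment-dependent if only treated cells do. Two dark tubes with a bright host mean no detectable binding.

Why would EDTA remove the signal? It disrupts outer membranes and many S-layers, so it might strip away the ligand. It might instead sequester divalent cations needed for attachment, possibly as nonspecific bridges. Neither explanation is established, and your two tubes won't distinguish them. Both call for the same precaution, so stain all twelve isolates both ways.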